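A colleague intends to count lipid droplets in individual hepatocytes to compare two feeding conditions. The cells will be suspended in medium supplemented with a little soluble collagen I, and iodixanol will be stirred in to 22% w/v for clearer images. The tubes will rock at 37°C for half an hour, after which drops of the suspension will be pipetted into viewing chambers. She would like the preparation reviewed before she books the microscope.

Collagen, iodixanol and a half hour of warming deserve a second look when they appear together. When that incubation is supposed to turn neutralized collagen I into a gel, as little as 3% iodixanol leaves it fluid. An embedding protocol would therefore need the collagen set beforehand, with a subsequent soak tried on a spare gel.

In this plan, though, the collagen is only a dissolved supplement. The cells are rocked in suspension and then transferred by pipette, so the sample is meant to be liquid from beginning to end. Droplet counts do not depend on any collagen network, and there is no reason to introduce a separate setting stage or a crosslinker.

The proposed concentration also suits the optical purpose. The estimated refractive index is 1.335 + 0.0016 × 22, or about 1.37, which is close to that of cells. She should keep the medium isotonic and use the same batch for both feeding conditions.

The preparation is approved as written, with the iodixanol mixed in from the start.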